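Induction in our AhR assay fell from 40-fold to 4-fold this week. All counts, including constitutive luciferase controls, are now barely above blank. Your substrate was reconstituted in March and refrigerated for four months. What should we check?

The substrate has almost certainly gone off. Reconstituted luciferase reagent generally loses activity over days to weeks in the fridge, so four months is too long. The loss of your constitutive signal points to detection, and fold induction collapses as both treated and vehicle readings approach the blank.

Reconstitute a fresh vial, bring it to room temperature, and compare old and new reagent on the same constitutive control lysate or replicate wells, with blanks for each. If the fresh reagent restores the counts, discard the old bottle and repeat this week's experiments, including vehicle and a reference agonist.

If both read low, check the luminometer next. Look for a changed gain or integration time (0.5 to 1 second is typical), an emission filter left in place, or an unprimed or blocked injector, and confirm that you used white plates. Reading on another instrument is a quick cross-check. If the reader is fine, check cell attachment, viability and lysis, along with transfection efficiency if relevant. Purified luciferase or a known good frozen lysate will separate a cell problem from a detection problem, and if only your cells read low, thaw a new vial.

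Store the new reagent in single-use aliquots protected from light, usually at −80°C, within the limit on the product insert. Thaw them at room temperature, as heat reduces activity.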